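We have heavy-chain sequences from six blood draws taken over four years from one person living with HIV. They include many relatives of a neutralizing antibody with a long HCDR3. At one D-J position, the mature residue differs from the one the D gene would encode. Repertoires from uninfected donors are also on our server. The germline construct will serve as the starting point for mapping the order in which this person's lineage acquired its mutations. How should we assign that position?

Start with how the sequences arose. One recombination event created a founding junction. Every member of the lineage descends from it, with mutations accumulating along the branches. The relatives therefore carry evidence about the founding codon.

Other people's junctions come from independent events. That matters when a construct must represent the cells a vaccine will prime across a population, and one then takes the most frequent residue in matching junctions from unexposed donors. Here the construct begins one person's mutational history, so that person's actual ancestor is the target, and ordinary lineage reconstruction is right.

Align the clonal relatives as nucleotides against the V, D and J genes, using the donor's own alleles where known. Build a tree and infer its root. For each candidate codon, the posterior probability is proportional to its prior probability times the likelihood of the observed descendants given that codon. Sum over synonymous codons and choose the best-supported amino acid. Early, lightly mutated sequences are especially informative. If two residues remain plausible, express both ancestors and report the uncertainty.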